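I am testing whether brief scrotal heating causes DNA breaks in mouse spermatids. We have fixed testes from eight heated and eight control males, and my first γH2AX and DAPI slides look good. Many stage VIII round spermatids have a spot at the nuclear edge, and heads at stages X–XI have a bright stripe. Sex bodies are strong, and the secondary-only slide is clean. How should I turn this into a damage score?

Find out first whether those spots and stripes lie on the acrosome. The antibody may bind it and inflate your score, although this is unproven and some labs see no such spots. Your controls cannot decide the matter, because neither tests what else the primary binds.

1. Add peanut agglutinin at about 5 µg/mL in a distant channel. Acquire sequential confocal stacks at about 0.3 µm spacing, with single-stain controls.
2. Examine single planes from unheated mice, stage by stage, for γH2AX tracing the lectin.
3. Only at stages where it does, expand the acrosome mask by your measured blur and subtract it from the DAPI mask. Otherwise, keep the full nucleus.
4. Within that region, count foci in round spermatids and measure mean background-subtracted intensity in elongating ones. Match steps, since steps 9–12 normally contain true γH2AX.
5. Compare each mouse's unmasked, masked and wider-margin scores, reporting excluded volume and unscorable cells.

Verify any surviving heat effect with another γH2AX antibody and TUNEL.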